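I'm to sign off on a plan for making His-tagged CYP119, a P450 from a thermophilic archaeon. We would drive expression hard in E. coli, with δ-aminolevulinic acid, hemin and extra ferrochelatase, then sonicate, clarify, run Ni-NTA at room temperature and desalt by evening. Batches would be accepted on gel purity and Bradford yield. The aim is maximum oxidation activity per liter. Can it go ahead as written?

A warm column would make many people nervous, but room temperature is mild for this thermophile's enzyme.

What catches my eye is that every acceptance test sees only the polypeptide, while the job needs a polypeptide with something bound inside it. Under such tests, an incompletely assembled batch passes as easily as a complete one.

Here nothing checks the heme. I know that overexpressed CYP152s can stay 45-60% apoprotein with these supplements, even with chaperones added. Since that has no established explanation, I can't say whether CYP119 behaves likewise. If it does, we would overstate our useful yield and underrate the enzyme.

With CYP152s, a hemin incubation between lysis and purification gives about three-quarters occupancy and 1.5-fold more holoenzyme. I'll ask for a small trial of that before approving full batches. One portion of clarified lysate will follow the current plan. An equal portion will sit for 16 hours with 0.02 mg hemin per mg total protein, then be centrifuged and purified identically. We'll measure pyridine hemochromagen heme, protein and total activity in both. If the untreated enzyme is nearly full, the plan stands. If treatment raises occupancy and activity together, I'll write in the extra day.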